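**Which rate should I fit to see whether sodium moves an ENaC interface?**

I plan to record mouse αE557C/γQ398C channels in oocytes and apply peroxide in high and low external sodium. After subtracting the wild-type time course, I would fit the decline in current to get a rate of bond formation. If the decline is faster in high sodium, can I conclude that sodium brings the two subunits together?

**Best answer**

Subtracting wild type is the customary correction, but it leaves in inhibition that needs no bond. In oocytes, αE557C alone makes peroxide substantially more inhibitory, and DTT does not reverse that loss. Your fit would count this as linking, so a sodium-dependent rate need not say anything about the distance between subunits.

Build the comparison on wild type, αE557C, γQ398C and the double mutant, and use copper for this pair. In fresh oocytes at −100 mV, record a stable baseline, apply 1 µM copper sulfate for 40 seconds, wash, and give 10 mM DTT for 1 minute. Finish with 10 µM amiloride so that you can normalize the amiloride-sensitive current to baseline.

Copper largely spares the controls and removes about half of the double mutant's current, which DTT restores. Because copper may form a metal bridge, call your fitted quantity the rate of copper-induced linking.

Run all four constructs at each sodium concentration, starting from that pulse, and compare rates only for loss that needs both cysteines, persists after washing and reverses with DTT.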